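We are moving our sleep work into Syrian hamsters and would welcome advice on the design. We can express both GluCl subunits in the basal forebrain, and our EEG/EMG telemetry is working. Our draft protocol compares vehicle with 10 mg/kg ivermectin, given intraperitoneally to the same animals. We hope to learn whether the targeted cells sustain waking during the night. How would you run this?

I would settle the dose before testing the hypothesis. In mice, 10 mg/kg ivermectin can add wakefulness and take away NREM and REM sleep with no functional GluCl present. If hamsters respond similarly, this could hide the sleepiness you predict, or suggest that your cells promote sleep. Your vehicle comparison would not reveal the problem.

The workable range in mice looks tight. About 5 mg/kg can silence neurons without a detectable change in control sleep, while 2.5 mg/kg may produce no sleep phenotype at all. Even for mice the evidence is modest, so use those amounts only to begin your own search.

1. Operate on a control group in the same way, delivering just the β subunit so that no working channel forms.
2. Collect a 24-hour baseline from these hamsters and at least 48 hours after each dose, trying 5 mg/kg first. Use the vehicle and route intended for the final experiment. Discard doses that alter any state, and make sure the confidence limits exclude a change comparable to your predicted one.
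3. In animals carrying both subunits, check for reduced activity on the second day, either electrophysiologically or with c-Fos and a marker for your cells. If no dose passes both checks, consider another silencing tool.
4. Inject both groups with vehicle, and subsequently with ivermectin, at the same point in the daily cycle. Record for four days and examine each light and dark period individually, since the response may be delayed.
5. Calculate ivermectin minus vehicle for every hamster. Subtract the control mean from the two-subunit mean to estimate silencing, and test the group × treatment interaction.
6. Include drug-treated controls again in any challenge, such as enforced waking. A dose that is harmless to undisturbed sleep could still change recovery.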